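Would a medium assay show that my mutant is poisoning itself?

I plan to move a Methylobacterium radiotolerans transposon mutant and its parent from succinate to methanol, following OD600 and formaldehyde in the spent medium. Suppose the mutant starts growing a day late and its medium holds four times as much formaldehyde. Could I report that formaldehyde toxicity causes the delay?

No, because cells can release formaldehyde without accumulating it. In Methylobacterium extorquens PA1, a lagging mutant can reach several times the wild-type external level while its internal pool and viability stay normal. That isn't established for your species, so assay both pellet lysate and supernatant early and midway through the lag, alongside the parent, and count colonies throughout. If internal formaldehyde rises and counts fall, report support for toxicity. If only the medium is high, follow up with a full time course and leave poisoning out of your conclusion.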